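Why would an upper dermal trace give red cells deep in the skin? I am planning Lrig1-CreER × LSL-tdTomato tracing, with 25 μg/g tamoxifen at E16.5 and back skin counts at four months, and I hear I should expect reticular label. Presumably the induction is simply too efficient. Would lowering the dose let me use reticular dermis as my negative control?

Efficient induction does give adult label in the sheath, reticular dermis and occasional Sca1+ adipocyte layer cells, but the reason is unsettled. Sparse induction mainly marks arrector pili and dermal papilla, yet efficiency hasn't been shown to explain the difference. Tamoxifen-independent recombination after birth is also possible, since nearly half of anagen fibroblasts express Lrig1.

Keep your dose, and make about three never-induced mice your negative control, matching genotype, age and hair cycle stage. Measure the red fraction of PDGFRα+ cells in every compartment, separating sheath from reticular dermis, and subtract the control values.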